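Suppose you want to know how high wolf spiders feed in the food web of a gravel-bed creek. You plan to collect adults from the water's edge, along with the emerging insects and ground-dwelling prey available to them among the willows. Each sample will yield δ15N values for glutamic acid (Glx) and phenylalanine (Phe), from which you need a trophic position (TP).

The conventional calculation allows about 7.6‰ of Glx−Phe widening for every feeding step. Streamside wolf spiders appear to contribute far less, so that calculation probably ranks them too low. Give their step its own term:

TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64

The equation assumes a single spider step. Its working value of 1.89‰ is uncertain, and it lifts estimates by about three quarters of a level.

The producer baseline is β_mix = 3.4f − 8.4(1 − f), where f is the fraction of dietary protein originating in algae as opposed to C3 plants. Estimate f for both spiders and prey, for example from essential amino acid δ13C together with fatty acids, once you have confirmed that the aquatic prey depend on algae. Missing f by 0.1 moves TP by roughly 0.15.

Carry the errors in f and the measurements through the calculation, along with standard deviations of 1.39‰ for the spider step, 0.6‰ for other steps, 0.9‰ for algal β and 1.6‰ for plant β. Report each creek spider's adjusted TP with the resulting interval.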